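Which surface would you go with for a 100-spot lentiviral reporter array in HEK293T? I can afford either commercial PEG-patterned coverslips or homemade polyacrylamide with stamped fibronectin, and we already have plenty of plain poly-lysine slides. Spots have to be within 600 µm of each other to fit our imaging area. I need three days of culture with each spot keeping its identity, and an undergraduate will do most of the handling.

I'd go with the commercial PEG-patterned coverslips. They should confine HEK293T cells for three days and leave your undergraduate the fewest steps to get wrong. Stamped polyacrylamide is better if you need a soft substrate or weeks of confinement, but takes practice to make reproducibly. Plain poly-lysine lets cells spread between spots, so keep those slides for printer tests.

Ask for islands about 250 to 300 µm across at a 500 µm pitch, which fits a 10 by 10 array into a 5 mm square. Get alignment marks too, and check with fluorescent dye that your printer hits the islands.

For the first run:

- Coat with fibronectin at about 20 µg/ml before printing, if the supplier hasn't already, because 293T cells detach easily.
- Aim for 20 to 30 cells per island, since they will multiply roughly eightfold.
- Seed a single-cell suspension onto the unrinsed array, leave it still for 30 minutes at room temperature, then incubate in the same medium. Leave the floaters, since rinsing may sweep virus or loosely attached cells onto neighbouring islands.
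- Add warm medium slowly against the dish wall and keep the coverslip submerged, as dislodged cells can settle on other islands.

Before printing the full panel, have the student run a GFP and mCherry checkerboard with some empty islands. Skipping rinses is a default for polyacrylamide and may not hold on PEG, so include a rinsed coverslip for comparison. Wrong colours from the outset suggest virus carryover, while late bridges between islands call for lighter seeding.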